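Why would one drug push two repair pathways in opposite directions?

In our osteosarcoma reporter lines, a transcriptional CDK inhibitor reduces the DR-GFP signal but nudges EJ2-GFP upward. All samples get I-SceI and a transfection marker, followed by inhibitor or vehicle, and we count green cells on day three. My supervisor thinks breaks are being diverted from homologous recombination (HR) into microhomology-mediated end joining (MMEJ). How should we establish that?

Find out first whether the inhibitor makes these cells green without I-SceI. Your comparison assumes constant background. If the drug adds fluorescence, MMEJ could be falling while total GFP rises, and neither replicates nor your marker would expose it. The BET inhibitor birabresib can cause such background in EJ2-GFP cells. The evidence covers only one drug in one line, and the mechanism is unknown, so test yours directly.

1. In both lines, run vehicle and inhibitor with and without I-SceI, matching dose and duration.

2. Examine the samples without nuclease. If background is unchanged, your original comparison is reasonable. If it rises appreciably relative to the I-SceI-induced signal, report that result as confounded and continue below. Subtracting each treatment's background is only a rough guide, because the signals may not be additive.

3. Linearize non-replicating reporter plasmids in vitro. For MMEJ, prefer 6-base microhomologies recessed 10 bases from the break, for better dependence on polymerase theta. Separate colors let you read MMEJ, HR, non-homologous end joining (NHEJ), and transfection together.

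4. Pretreat cells lacking the integrated reporter for about two hours and transfect. For every treatment, transfect intact reporters in parallel to correct for effects on expression. Read by flow at 24 hours, and confirm that the cell cycle has not shifted.

5. Calculate F as positive count × mean intensity for the reporter, divided by the same product for the transfection marker. Compare percent repair, 100 × F(cut)/F(intact), between drug and vehicle.

6. Validate the reporters. Blocking polymerase theta should remove much of the MMEJ signal. Inhibiting DNA-PKcs should nearly abolish NHEJ and raise HR and MMEJ severalfold. Neither control replaces step 1.

Plasmids lack native chromatin and replication, and the exposure is shorter, so they support a chromosomal conclusion without proving it. Pursue pathway competition only once drug-induced background has been excluded.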